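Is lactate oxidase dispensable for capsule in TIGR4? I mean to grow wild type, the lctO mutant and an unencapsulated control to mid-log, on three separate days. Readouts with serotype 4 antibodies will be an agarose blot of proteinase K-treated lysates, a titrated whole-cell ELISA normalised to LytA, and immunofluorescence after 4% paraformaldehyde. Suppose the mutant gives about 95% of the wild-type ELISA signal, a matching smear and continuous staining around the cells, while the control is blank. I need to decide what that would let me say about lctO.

That result would let me say that lctO is dispensable for capsule production in TIGR4 during mid-log growth in this medium. The mutant would be making roughly wild-type amounts of serotype 4 capsule and displaying it on its surface.

Each readout contributes something different. The titrated ELISA measures the amount relative to LytA, and 95% of wild type is within the ordinary day-to-day variation of such an assay. The matching smear from proteinase K-treated lysates indicates polysaccharide with a similar size distribution. Continuous staining shows that it surrounds the cells. The blank unencapsulated control shows that these signals come from capsule and not from other surface material.

All three assays depend on antibody recognition, so could a chemically altered capsule mislead me? That would matter if the mutant's signal had disappeared, because I could not then distinguish missing capsule from capsule that the antibodies no longer recognised. Here the signal is retained. For a loss of recognition to hide a real difference, the mutant would need to make extra polymer in just the amount that compensated, while keeping the same smear and staining. Nothing suggests that coincidence, and a subtle modification would still leave the cells encapsulated.

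With agreement across the three days, I would write that loss of lctO has no appreciable effect on the amount, apparent size or surface distribution of type 4 capsule under these conditions.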